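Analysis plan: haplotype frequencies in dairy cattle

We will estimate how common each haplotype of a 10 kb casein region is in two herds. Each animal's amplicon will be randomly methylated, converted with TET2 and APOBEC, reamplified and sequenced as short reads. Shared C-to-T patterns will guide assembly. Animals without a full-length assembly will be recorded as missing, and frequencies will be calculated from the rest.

To avoid needless missing genotypes, 5-methyl-dCTP will be included in reamplification as well as in the initial methylating PCR. Standard dNTPs give little or no product from converted templates of this length, whereas the supplemented reaction is efficient.

This unexplained effect is known only from a passing observation at one human locus. We will therefore first amplify one converted cattle sample both ways, with total cytosine nucleotide, magnesium and cycling matched. Both herds will be processed with the supplement if it increases the full-length band, and without it if standard dNTPs perform at least equally.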